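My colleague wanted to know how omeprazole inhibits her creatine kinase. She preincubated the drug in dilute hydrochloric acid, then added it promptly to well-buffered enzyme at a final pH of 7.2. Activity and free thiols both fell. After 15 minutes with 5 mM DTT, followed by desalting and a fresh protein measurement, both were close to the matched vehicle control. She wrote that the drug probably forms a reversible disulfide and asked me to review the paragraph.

The hydrochloric acid step is what matters here, and it supports her reading. Acid converts omeprazole into the reactive species that forms disulfides with cysteine, just as it does in the stomach. Bringing that activated drug into neutral buffer still leaves a disulfide as the expected product.

Doubt would be warranted if the drug had reached the protein without any acid activation. It can then form adducts that resist reduction, tentatively assigned to a carbon-sulfur bond at benzimidazole C2. In that case DTT stops further loss but brings back neither activity nor thiols.

Her drug was activated, and both measurements rose from their inhibited values, which quenching of free drug alone could not achieve. Desalting kept DTT out of the thiol count, and remeasuring protein accounted for handling losses.

The conclusion can stand as written. She should state the acid treatment and final pH in her methods, report activity and thiols per monomer before and after DTT beside the vehicle control, and carry on with the project.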